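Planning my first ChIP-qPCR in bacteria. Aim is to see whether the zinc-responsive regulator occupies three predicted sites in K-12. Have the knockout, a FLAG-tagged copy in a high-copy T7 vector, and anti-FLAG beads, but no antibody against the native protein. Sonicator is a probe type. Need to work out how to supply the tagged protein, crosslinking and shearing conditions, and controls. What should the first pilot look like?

If your vector is T7lac, try it directly in the knockout for the pilot. Even without T7 RNA polymerase, a high-copy T7lac plasmid can supply IPTG-adjustable amounts of a regulator, possibly through host polymerase. This may not hold for every construct, so blot cultures grown with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG and take the lowest dose that works. Even uninduced levels may exceed native and fill weak sites, so for final data, or if the plasmid is plain T7 or gives no band, move the tagged gene, with its own promoter, into a low-copy vector such as a pSC101 derivative. Chromosomal tagging is better still but takes longer. Before any ChIP, confirm a FLAG band by western blot and restored zinc regulation of a known target.

Pilot the tagged strain against an untagged control, with the same IPTG dose if used, in the condition that favors binding. Zur binds DNA when zinc is plentiful, whereas ZntR binds with or without it. Grow 50 mL to an OD600 of about 0.5, crosslink with 1% formaldehyde for 20 minutes at room temperature, quench with 0.5 M glycine for five minutes, and wash twice in cold TBS.

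Lyse with lysozyme in 1 mL of buffer containing 150 mM NaCl, 1% Triton X-100, 0.1% deoxycholate and protease inhibitors. Sonicate on ice with a microtip at about 25% amplitude, 10 seconds on and 30 off, avoiding foam. On a spare sample, compare 1, 2, 4 and 6 minutes of total sonication, reversing the crosslinks before running a gel. Aim for 200 to 500 bp.

Clear the lysate, save 5% as input, and rotate the rest with 20 to 30 µL of beads overnight at 4 °C. Wash five times, including high-salt and LiCl washes. Elute in TE with 1% SDS at 65 °C, reverse crosslinks overnight at that temperature, treat with proteinase K and column purify, processing the input alongside.

Use 80 to 150 bp amplicons for your three sites, a known target and two distant negative regions, and calculate percent input. Severalfold enrichment at the known target over both the negative regions and the untagged strain means you can proceed to three biological replicates with the native-promoter construct, with and without zinc. If it fails, check protein recovery on the beads, then try 3×FLAG or the other terminus. High background calls for harsher washes or shorter crosslinking.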